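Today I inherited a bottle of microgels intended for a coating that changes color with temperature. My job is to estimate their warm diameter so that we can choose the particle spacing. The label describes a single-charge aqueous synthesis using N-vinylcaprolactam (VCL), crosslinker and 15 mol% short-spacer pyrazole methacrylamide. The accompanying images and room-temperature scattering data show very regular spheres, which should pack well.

I cannot borrow a shrinkage ratio from poly(VCL), because these spheres may contain hardly any. This fast comonomer carries hydrophobic groups beside the backbone and can exclude VCL while still forming regular particles. My provisional estimate is therefore an unchanged diameter. I will quantify composition by internal-standard proton NMR of weighed, dialyzed, dried solid, then measure size at 20 and 50 °C. If it is essentially all comonomer, I will request a long-spacer pyrazole methacrylate version. Adding the present comonomer three minutes late is my fallback, since that only lessens enrichment.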